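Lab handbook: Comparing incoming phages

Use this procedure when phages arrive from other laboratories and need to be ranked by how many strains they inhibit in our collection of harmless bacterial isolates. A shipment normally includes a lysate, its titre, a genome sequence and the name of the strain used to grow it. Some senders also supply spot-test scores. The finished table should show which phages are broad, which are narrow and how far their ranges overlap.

1. Plaque-purify each phage and grow it on at least two permissive hosts, shared across phages where possible. Ranking lysates as received confounds genotype with propagation host, which alone can move coverage from roughly 10% to 70%.
2. Keep a separate row for every phage and host pairing. Identical genomes, CsCl banding and matching restriction-modification annotations do not justify merging rows.
3. Spot all stocks together at equal titre in triplicate, so that dose and day are controlled. Score clear, turbid and absent zones.
4. Rank phages only within a shared host. Express overlap as Dice similarity, twice the number of shared positives divided by the sum of both stocks' positives, because equal totals can hide different patterns.
5. If one phage's stocks disagree, gradient-purify, retest and sequence them to check for soluble inhibitors, mutations and contaminating prophages. Then swap their hosts to test reversibility.
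6. Plate dilutions before claiming infection, since concentrated spots can clear without replication.
7. Label narrow results with their host and apply no fixed correction. How often large shifts occur is poorly known.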